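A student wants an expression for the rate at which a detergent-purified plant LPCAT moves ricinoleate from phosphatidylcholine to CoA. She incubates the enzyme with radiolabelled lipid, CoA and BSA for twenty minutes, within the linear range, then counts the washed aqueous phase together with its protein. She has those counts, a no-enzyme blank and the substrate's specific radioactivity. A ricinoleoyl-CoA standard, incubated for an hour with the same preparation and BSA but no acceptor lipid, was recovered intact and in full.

Let T be the amount transferred and H the amount subsequently hydrolysed. The ester remaining is A = T − H.

In yeast microsomes, thioesterases destroy nearly all ricinoleoyl-CoA despite BSA, so H must be recovered by counting free acid. Here the standard survived a longer incubation with the purified enzyme, so H is negligible and T = A.

With specific radioactivity S in dpm per nmol, A = (sample dpm − blank dpm) / S. Her rate in nmol per minute is therefore (sample dpm − blank dpm) / (20 × S), and the usual acyl-CoA measurement is sufficient.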